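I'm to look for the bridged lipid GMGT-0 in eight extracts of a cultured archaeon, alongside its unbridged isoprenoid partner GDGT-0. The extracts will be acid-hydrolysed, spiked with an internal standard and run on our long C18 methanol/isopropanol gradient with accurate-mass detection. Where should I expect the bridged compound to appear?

Polar head groups could scatter the signal across several peaks, but hydrolysis will remove them.

My instinct is to say that bridged means earlier. That is a rule learned on particular compounds, and such rules mislead when taken to a class that behaves differently. Generic proton exchange rates, for instance, suggest too low a pH for NMR of one labelled sugar, probably because its protons are atypical. Among tetraethers, the branched brGMGT-1a breaks my rule, eluting as a doublet about 0.4 and 0.7 minutes after its partner.

But that mistake requires a change of class. GMGT-0 is isoprenoid, and early elution in reversed phase is established for isoprenoids. I'll expect it a few minutes before GDGT-0 and identify and integrate it as usual.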